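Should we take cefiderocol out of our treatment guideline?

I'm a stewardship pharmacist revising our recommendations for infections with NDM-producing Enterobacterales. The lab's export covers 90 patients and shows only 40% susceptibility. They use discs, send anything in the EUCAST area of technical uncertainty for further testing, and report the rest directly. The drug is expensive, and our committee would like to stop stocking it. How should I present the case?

Best answer: First get every isolate that was called resistant on its disc alone retested by iron-depleted broth microdilution. Your lab resolves uncertain zones but trusts smaller ones, and in NDM producers those can be wrong more often than right. Your 40% may badly understate the drug's coverage.

Ask for iron-depleted, cation-adjusted Mueller-Hinton broth, or a validated kit checked against EUCAST's product warnings. The conditions are 5 × 10⁵ CFU/mL, ambient air, 35 ± 1°C and 18 ± 2 hours. Unless current breakpoints differ, a minimum inhibitory concentration of 2 mg/L or less counts as susceptible. Make sure the earlier follow-up tests met this standard too.

Then add the clearly disc-susceptible isolates to those susceptible in broth, divide by 90, and give the committee that figure with its method. If isolates were discarded, label the rate a provisional lower estimate and test new ones before deciding.

Don't borrow a correction factor. The evidence covers few materials and strains and no clinical outcomes, and some of your resistance is probably real. Have a reference laboratory check several reversals.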